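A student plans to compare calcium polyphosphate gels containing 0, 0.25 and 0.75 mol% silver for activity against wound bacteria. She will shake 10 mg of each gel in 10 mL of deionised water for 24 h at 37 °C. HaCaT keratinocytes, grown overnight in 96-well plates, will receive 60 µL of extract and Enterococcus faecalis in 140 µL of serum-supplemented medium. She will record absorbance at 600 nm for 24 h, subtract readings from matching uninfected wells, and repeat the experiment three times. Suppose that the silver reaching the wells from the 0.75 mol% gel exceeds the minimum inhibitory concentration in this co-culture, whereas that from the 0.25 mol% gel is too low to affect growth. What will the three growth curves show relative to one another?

The 0 and 0.25 mol% curves will be essentially superimposed, each showing a short lag, a rise and then a plateau. The 0.75 mol% curve will stay flat, at or near zero after background subtraction, over the 24 h.

The silver-free extract shows how E. faecalis grows in the presence of whatever calcium and polyphosphate the gel releases. Serum-supplemented medium supports this organism well, so absorbance will rise as the bacteria multiply and level off as nutrients run down and acid accumulates. Every well receives the same 60 µL of extract in 200 µL, so the dilution of the medium is common to all three groups.

The 0.25 mol% gel supplies too little silver to affect growth. Its curve should therefore have the same lag, slope and final absorbance as the control, within experimental scatter. It will not lie a third of the way towards complete inhibition simply because the gel contains a third as much silver.

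The 0.75 mol% gel supplies more than the minimum inhibitory concentration, so the bacteria will not multiply enough to produce measurable turbidity. It is reasonable to wonder whether chloride and serum proteins would bind the silver and weaken it, since both can do so considerably. Here, however, the threshold is defined for silver reaching the wells in this very co-culture, so those losses and the dilution of the extract are already accounted for. Subtracting the matching uninfected wells removes the background from keratinocytes, medium and extract.

The flat curve demonstrates inhibition of growth, although absorbance cannot say whether the bacteria have died. The overall pattern is two matching growth curves and one flat line, placing the effective silver loading above 0.25 and no higher than 0.75 mol% under these conditions.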